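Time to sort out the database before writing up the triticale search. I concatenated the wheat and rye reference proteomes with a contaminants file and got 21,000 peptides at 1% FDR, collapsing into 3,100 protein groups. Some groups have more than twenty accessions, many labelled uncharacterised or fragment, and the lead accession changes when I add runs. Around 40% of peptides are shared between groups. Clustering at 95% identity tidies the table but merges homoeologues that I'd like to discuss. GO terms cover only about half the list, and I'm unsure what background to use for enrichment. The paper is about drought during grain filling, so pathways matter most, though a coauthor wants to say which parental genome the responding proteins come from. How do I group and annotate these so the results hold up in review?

I'd keep the combined database unclustered and report at two levels: families for pathways, and homoeologues only where peptides distinguish them. Your 40% shared peptides is unsurprising for triticale.

Use chromosome-assigned gene models, such as IWGSC Chinese Spring and Lo7 rye, with one isoform per gene plus contaminants, which removes many fragments. If your triticale is hexaploid, drop the D genome unless it carries a substitution. Add curated storage proteins, since these are often poorly annotated. Search all runs together at 1% peptide and protein FDR, choose lead accessions by a fixed rule, and publish full group membership.

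For pathways, assign families with OrthoFinder and quantify using peptides unique to each family. Annotate the whole database with Mercator4, whose MapMan bins suit plant metabolism, and fill GO gaps with eggNOG-mapper or InterProScan. Use the families you quantified and tested as the background, counting each once and applying Benjamini-Hochberg correction. A whole-genome background would mostly rediscover abundant grain proteins.

For your coauthor, classify peptides as wheat-specific, rye-specific or shared, treating leucine and isoleucine as identical. Require two specific peptides with consistent responses, and call the rest unresolved. Your cultivar's alleles may differ from the references, so check headline assignments against transcript data or parental material, and confirm their drought responses by PRM.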